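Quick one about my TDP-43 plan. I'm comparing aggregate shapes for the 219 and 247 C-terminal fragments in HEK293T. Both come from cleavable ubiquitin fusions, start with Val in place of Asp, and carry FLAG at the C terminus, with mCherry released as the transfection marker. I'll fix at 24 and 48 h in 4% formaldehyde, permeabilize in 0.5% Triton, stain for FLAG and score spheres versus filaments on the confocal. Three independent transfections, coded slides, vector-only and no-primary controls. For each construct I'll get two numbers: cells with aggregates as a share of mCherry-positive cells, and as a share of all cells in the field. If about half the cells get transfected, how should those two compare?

If aggregates occur only in transfected cells, both numbers have the same numerator, so I want to know whether any step changes which cells get counted.

I'll start with the fixative and detergent. Released mCherry is soluble, and Triton would wash it out of an unfixed cell while leaving aggregates behind. That would shrink the mCherry-positive denominator. Here, though, formaldehyde comes first and crosslinks the marker in place, and mCherry stays fluorescent through ordinary fixation. Some dimming is likely, but it would have to push many cells below threshold to matter. The cells making aggregates also tend to be the brightest expressers, so they are the least likely to be missed.

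Next I think about the tags. Ubiquitin cleavage produces marker and fragment in equal amounts, and Val avoids the rapid N-end rule degradation that Asp would invite. Cleavage leaves the C-terminal FLAG on the fragment. A dense inclusion might admit antibody only at its rim, which could make a sphere look hollow, but that cell would still count. Even a completely missed aggregate would lower both percentages by the same factor.

Then there are the washes. HEK293T cells lift easily, and rounded, aggregate-laden cells may go first, particularly at 48 hours. That could lower the apparent aggregation frequency, but both numbers come from the same remaining cells. Their ratio still equals the mCherry-positive fraction of those fields, and losses would have to be heavy and selective to move that far from half.

So I expect the share of all cells to be about half the share of mCherry-positive cells, for both constructs. For example, 20% of mCherry-positive cells would be about 10% of all cells. I'd use the mCherry-normalized figure to compare 219 with 247, since it allows for differences in transfection efficiency, and count total cells with a nuclear stain or transmitted light.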